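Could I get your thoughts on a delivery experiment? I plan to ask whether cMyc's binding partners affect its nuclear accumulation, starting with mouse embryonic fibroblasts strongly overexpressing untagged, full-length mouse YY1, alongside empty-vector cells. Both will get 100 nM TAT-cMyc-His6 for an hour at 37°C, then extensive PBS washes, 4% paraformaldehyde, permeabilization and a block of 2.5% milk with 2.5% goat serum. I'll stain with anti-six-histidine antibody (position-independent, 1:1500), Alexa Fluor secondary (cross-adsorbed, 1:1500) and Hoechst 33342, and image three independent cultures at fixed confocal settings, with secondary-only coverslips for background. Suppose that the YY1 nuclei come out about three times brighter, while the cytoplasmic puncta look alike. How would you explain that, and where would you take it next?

The step I'd look at hardest is detection. A position-independent anti-His antibody recognizes a run of histidines wherever it sits, and YY1 has a natural tract of roughly eleven or twelve in its N-terminal region. Your untagged YY1 is therefore effectively a His-tagged nuclear protein. Strong overexpression could put it at roughly micromolar levels in the nucleus, whereas most TAT cargo supplied at 100 nM stays in endosomes. YY1 could easily account for a threefold increase. Milk and serum won't block binding to a real epitope, and secondary-only coverslips can't reveal it because they lack the primary.

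The washes and fixation deserve a thought too, since PBS removes surface-bound TAT poorly and some can redistribute during processing. That should be modest with paraformaldehyde and similar in both groups, so it is a much weaker explanation. The matching puncta suggest similar uptake, but don't identify the nuclear antigen.

Most likely, then, the brighter nuclei are your antibody staining YY1 itself, even though YY1 can interact with Myc. First, stain YY1 and empty-vector cells that have never received TAT-cMyc, using both antibodies and the same settings. I'd expect the nuclear difference to persist, and an anti-His blot to show a stronger band at YY1's apparent size of about 65 kDa. Then repeat the delivery with HA-tagged or directly labelled TAT-cMyc, preferably imaging the latter live. Anti-Myc would be less clean because it also sees endogenous protein. Only if the enrichment survives that change would I test retention using a YY1 variant that cannot bind Myc.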